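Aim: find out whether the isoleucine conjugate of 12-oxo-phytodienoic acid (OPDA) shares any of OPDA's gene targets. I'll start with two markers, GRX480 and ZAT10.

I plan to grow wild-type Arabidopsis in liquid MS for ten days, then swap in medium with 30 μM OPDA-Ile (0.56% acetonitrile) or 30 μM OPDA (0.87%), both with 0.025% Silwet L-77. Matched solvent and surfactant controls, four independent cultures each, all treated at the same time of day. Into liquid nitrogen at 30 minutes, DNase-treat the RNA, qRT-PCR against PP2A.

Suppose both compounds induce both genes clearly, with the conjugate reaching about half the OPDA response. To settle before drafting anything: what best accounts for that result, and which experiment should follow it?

Let's draw the two molecules. Isoleucine is attached at the carboxyl end, so the conjugate keeps OPDA's cyclopentenone ring. That ring reacts with thiols, and GRX480 and ZAT10 both respond to electrophile and redox stress. We therefore have a ready route to activity in the intact molecule.

Could we instead be seeing released OPDA? The amide should survive half an hour in mildly acidic MS, and neither acetonitrile nor Silwet will cleave it. Plant amidohydrolases could, however. With similar uptake and a proportional response, we would need roughly half the absorbed conjugate cleaved early enough for transcripts to accumulate by 30 minutes. That is demanding, and a percent or so of free OPDA in the stock would fall far short. Less would suffice if 30 μM OPDA is well past saturation, so cleavage deserves measuring, but it isn't our leading explanation.

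Now we go through the handling. Silwet perturbs membranes, acetonitrile adds mild stress, and swapping medium can itself induce ZAT10. Each matched control carries those effects, so they don't explain induction above it. Silwet micelles and vessel walls may also hold back the two lipids unequally, which could plausibly shift a twofold comparison. We therefore can't translate half the response into half the potency.

Our best reading is that OPDA-Ile shares these two targets and is less effective at this dose and time, probably acting through the retained ring. Next, we should test whether it acts without conversion. We would feed conjugate labelled in its OPDA portion, check the stock for free OPDA, and measure intact conjugate and labelled OPDA, jasmonic acid and JA-Ile by LC–MS/MS at about 5, 15 and 30 minutes, alongside transcripts and an OPDA dose series. If the released products are too scarce to reproduce the induction, as we expect, we can credit the conjugate itself.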